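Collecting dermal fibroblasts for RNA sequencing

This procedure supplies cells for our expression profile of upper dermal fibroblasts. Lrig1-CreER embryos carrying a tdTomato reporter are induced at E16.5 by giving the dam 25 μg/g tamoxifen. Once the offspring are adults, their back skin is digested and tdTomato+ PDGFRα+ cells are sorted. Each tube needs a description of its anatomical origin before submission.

1. Section skin from a pilot litter, because dose alone does not determine labelling efficiency. Sparse induction marks mainly arrector pili and dermal papilla.
2. Divide tdTomato+ PDGFRα+ cells by all PDGFRα+ cells in each compartment, because digestion erases position. Efficient induction labels upper dermis plus abundant dermal sheath cells, reticular fibroblasts and occasional Sca1+ cells in the adipocyte layer.
3. Describe tubes as "Lrig1-traced", since "upper dermal" would conceal those deeper contributors.
4. Keep an undigested strip from every donor for counting, because the reticular contribution is poorly established.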